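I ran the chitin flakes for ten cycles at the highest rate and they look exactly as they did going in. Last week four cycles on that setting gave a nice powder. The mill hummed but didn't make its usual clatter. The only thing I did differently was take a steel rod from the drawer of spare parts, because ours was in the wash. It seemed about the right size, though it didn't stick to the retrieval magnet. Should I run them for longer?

No, longer won't help. The rod is almost certainly nonmagnetic stainless steel, so the coil can't drive it. That explains the hum without the clatter, and why your chitin is untouched.

Put your usual impactor back once it's completely dry, since any water can freeze it in place. Let the vial warm before opening it, reuse the same flakes, precool as usual and run last week's four cycles. You should hear the clatter within seconds.

If it still only hums, stop and check that the vial is seated properly and that the impactor slides freely, without ice or packed flakes blocking it. If both are fine, have the drive checked.

Label the stray rod and remove it from the drawer, and test any future spare with the magnet first.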